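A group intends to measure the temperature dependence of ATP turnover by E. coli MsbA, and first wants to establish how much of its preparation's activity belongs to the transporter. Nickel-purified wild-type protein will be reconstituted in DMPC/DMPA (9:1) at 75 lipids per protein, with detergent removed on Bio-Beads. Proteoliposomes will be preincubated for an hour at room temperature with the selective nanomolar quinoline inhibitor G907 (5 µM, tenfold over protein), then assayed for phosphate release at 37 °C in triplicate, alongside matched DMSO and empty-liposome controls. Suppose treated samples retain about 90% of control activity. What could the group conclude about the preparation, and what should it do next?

At 5 µM inhibitor and tenfold excess, the mixture contains 0.5 µM protein and about 38 µM lipid. There is enough G907 to occupy every transporter, and too little lipid for simple dilution into the bilayer to be a persuasive explanation of failure. Reading the resistant fraction as contamination nevertheless assumes that G907 inhibits MsbA in this particular membrane.

Nearly complete inhibition would have been fairly easy to interpret. The matched DMSO control accounts for solvent effects, and a selective compound is unlikely to silence an unrelated ATPase.

Retention of 90% has more possible sources. Empty liposomes account for background phosphate and spontaneous hydrolysis, and triplicates make a pipetting accident unlikely. A contaminating ATPase is credible after nickel purification alone. But pure MsbA that responds poorly to the compound would give the same number. G907 binds within the transmembrane region and traps an inward-facing conformation, so its potency can depend on lipid packing and on which conformations the surroundings favor. Nanomolar potency in another environment need not carry over. Moreover, DMPC melts near 24 °C and DMPA raises that transition, so the preincubation probably takes place in a largely ordered bilayer that may restrict access. Warming to 37 °C could relieve that barrier without restoring affinity. None of the controls shows that the inhibitor works under these conditions.

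The group could therefore conclude only that the activity is largely insensitive to G907 as assayed. It could not assign 90% to contaminants or justify overhauling the purification. A warmer or longer incubation would leave the same ambiguity if inhibition remained weak.

The next step is to purify and reconstitute a catalytically impaired mutant, such as E506Q, identically and assay it at matched MsbA content. If activity falls close to background, the wild-type turnover belongs mostly to MsbA and the temperature series can proceed. If much of it persists, contamination is the likely source, and a further purification step should come first.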